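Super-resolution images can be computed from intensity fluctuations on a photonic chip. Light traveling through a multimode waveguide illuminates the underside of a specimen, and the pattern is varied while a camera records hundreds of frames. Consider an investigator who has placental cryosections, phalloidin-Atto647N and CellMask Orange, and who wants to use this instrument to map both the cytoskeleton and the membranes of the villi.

These two labels belong on adjacent sections, processed on separate chips. Applied together, they leave dense spots of actin label where the evanescent field is strongest, and reconstruction treats those spots as signal. The pairing is responsible: phalloidin-Atto565 suffers too, while phalloidin without membrane dye stains cleanly. CellMask also coats the chip, so illuminate the membrane specimen through the waveguide until its background plateaus before collecting frames. Compare the sections only for overall architecture. Because the spotting is known only qualitatively, verify that bare waveguide beside the actin section is clear.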